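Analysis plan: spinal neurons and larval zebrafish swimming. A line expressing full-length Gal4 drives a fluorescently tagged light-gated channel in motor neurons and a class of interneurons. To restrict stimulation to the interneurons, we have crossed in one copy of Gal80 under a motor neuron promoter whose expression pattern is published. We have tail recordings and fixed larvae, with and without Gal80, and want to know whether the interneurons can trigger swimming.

Before scoring swimming, we will establish which cells still carry the channel. Gal80 works by binding Gal4, so strongly driven motor neurons may escape even where its promoter is active. The published pattern cannot settle this for our pairing. We will image the tested genotype beside siblings lacking Gal80, identify motor neurons with an independent marker, and score both cell bodies and ventral roots. If either remains labelled, we will add a second Gal80 copy and image again. Until both are dark, evoked swimming will be attributed to interneurons plus the remaining motor neurons.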